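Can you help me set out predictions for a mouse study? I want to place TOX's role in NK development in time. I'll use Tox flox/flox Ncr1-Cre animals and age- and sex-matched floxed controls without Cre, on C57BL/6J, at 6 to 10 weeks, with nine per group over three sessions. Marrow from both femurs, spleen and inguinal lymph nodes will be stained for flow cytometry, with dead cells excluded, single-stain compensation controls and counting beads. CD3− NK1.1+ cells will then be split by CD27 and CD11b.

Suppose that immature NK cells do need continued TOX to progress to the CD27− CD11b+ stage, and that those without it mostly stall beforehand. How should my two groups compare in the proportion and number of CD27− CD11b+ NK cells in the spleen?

Ncr1-Cre switches on as developing NK cells acquire NKp46, after lineage commitment and NK1.1 expression but before they gain CD11b. Cells then normally move from CD27+ CD11b− through CD27+ CD11b+ to CD27− CD11b+. Your mice therefore keep TOX in early progenitors and lose it ahead of the transition you are testing.

Could incomplete deletion leave enough TOX to hide the requirement? Most cells would have to escape recombination or retain the protein throughout maturation. This driver generally recombines efficiently in NK cells and stays active as they mature, while maturation takes days to weeks, giving existing TOX time to decay. A minority of escaping cells could leave a residual mature population, but that would soften the difference and would be unlikely to erase it.

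**On your hypothesis, the Cre-positive mice should have both a clearly lower proportion and a lower absolute number of splenic CD27− CD11b+ NK cells than the floxed controls.** The remaining CD3− NK1.1+ cells should shift towards the CD27+ stages, with CD27+ CD11b− cells dominating if the stall is early and double-positive cells if it is later.

Those earlier subsets need not rise in absolute number, because stalled cells may die, and total splenic NK numbers may fall. Your bead counts will show that the mature cells are actually fewer per spleen, beyond making up a smaller share. That pattern would place a need for TOX after NKp46 expression begins.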